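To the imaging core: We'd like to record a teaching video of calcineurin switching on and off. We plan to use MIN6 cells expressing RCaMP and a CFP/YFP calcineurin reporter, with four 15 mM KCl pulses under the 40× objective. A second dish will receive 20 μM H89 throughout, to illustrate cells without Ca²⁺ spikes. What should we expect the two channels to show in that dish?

Your second dish relies on one sensor to show that something has stopped altogether. Any sensor has a floor, and a treatment that pushes a signal beneath it looks just like one that abolishes it. The cell's own machinery may go on responding to what the sensor misses.

Here you should be prepared for a flat red channel beside a calcineurin signal that still climbs in steps. Your viewers would conclude that calcineurin switches on without Ca²⁺ spikes. In fact, RCaMP can stay flat under H89 in KCl-pulsed MIN6 cells while the spikes continue. The reason is probably affinity: early RCaMPs have a Kd near 1 μM, so small rises barely change their brightness.

Before captioning that dish, bring us sister dishes expressing RCaMP together with YC-Nano50, whose Kd is about 50 nM. Leave the calcineurin reporter out of these, since YC-Nano50 uses the same two colours. We'll give identical pulses with and without H89, adding it before the first pulse and restoring it at every washout. Both indicators should follow each drug-free pulse. We'll then score spikes from YC-Nano50's yellow/cyan ratio, accepting reversible, pulse-locked rises larger than those from buffer exchanges. If it alone responds under H89, your caption should say that spikes persist in parallel cells but RCaMP misses them.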